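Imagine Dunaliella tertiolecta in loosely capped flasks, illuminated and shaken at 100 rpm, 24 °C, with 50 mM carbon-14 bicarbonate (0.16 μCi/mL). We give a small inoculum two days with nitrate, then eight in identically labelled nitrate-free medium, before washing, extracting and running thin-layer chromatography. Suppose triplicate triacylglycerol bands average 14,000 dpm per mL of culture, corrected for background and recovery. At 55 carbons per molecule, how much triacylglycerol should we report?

Let's begin with the label. We have 0.16 µCi, or 355,200 dpm, in 50 µmol of bicarbonate per mL, giving about 7,100 dpm per µmol of carbon. We can use that figure if the lipid carbon has the same specific activity. The small inoculum contributes little unlabelled carbon, and because both media are identically labelled, starch or membrane carbon recycled into triacylglycerol is labelled too.

The loose cap lets gas pass both ways. At 50 mM, the medium initially releases CO₂ and becomes more alkaline, but labelled and unlabelled carbon leave almost proportionally. Uptake by cells and any carbonate precipitation likewise shrink the pool without appreciably changing its specific activity.

Incoming CO₂ does dilute it, and shaking helps, so we need a size. A 50 mL culture holds 2.5 mmol of inorganic carbon, whereas a litre of air holds about 0.017 mmol. Replacing even a tenth of the pool takes all the CO₂ in about 15 litres of air. A loose cap might admit that order of exchange over eight days, but the medium is renewed at transfer, and much of the lipid carbon is fixed early, before dilution accumulates. We might therefore read roughly 5–10% low, with isotope discrimination adding a few percent. A twofold error would need far freer ventilation.

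Washing also deserves a thought, because Dunaliella has no rigid wall and can burst in plain water. Ordinary isotonic washing avoids that. Residual bicarbonate stays out of the organic extract and would not migrate with triacylglycerol, and recovery is already corrected.

So we divide 14,000 by 7,100 to get 1.97 µmol of carbon per mL, then divide by 55. We should report about 36 nmol of triacylglycerol per mL of culture, or 36 µM, which is roughly 31 µg/mL assuming a molecular mass near 860.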